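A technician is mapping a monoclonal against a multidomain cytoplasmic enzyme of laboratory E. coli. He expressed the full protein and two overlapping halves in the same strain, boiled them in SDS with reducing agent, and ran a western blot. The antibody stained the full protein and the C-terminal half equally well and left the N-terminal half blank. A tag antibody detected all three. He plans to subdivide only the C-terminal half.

His plan is sound. Dropping a negative fragment is risky when an epitope's availability may depend on the construct around it. With glycan-reactive antibodies on folded glycoproteins, a subunit can fail while a domain within it binds, possibly through altered exposure or glycan processing. Here the antigen comes from ordinary laboratory E. coli, which adds no N-linked glycans, and it is read after unfolding. The antibody is behaving as a reader of a linear peptide, and the positive half accounts for the full signal. The tag stain shows that the blank half reached the membrane.

He should go ahead with overlapping pieces of the C-terminal half, blotting similar amounts beside the full protein and checking the tag each time. Once the reactive stretch is short, overlapping synthetic peptides can define its edges. Deleting or substituting that stretch in the full enzyme provides the usual final confirmation. There is no reason to add separate N-terminal domains, glycosidase digests or glycosylation mutants.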